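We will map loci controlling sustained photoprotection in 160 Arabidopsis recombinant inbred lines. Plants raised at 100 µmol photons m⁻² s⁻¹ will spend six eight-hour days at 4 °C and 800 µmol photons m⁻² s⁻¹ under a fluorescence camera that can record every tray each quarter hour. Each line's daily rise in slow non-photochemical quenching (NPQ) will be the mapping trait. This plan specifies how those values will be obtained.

Image hourly, and test that schedule against spared plants before phenotyping the population. A preliminary observation indicates that more frequent saturating-pulse measurements substantially inhibit chilled Arabidopsis. At the camera's full rate, we could therefore map responses to measurement and call them responses to cold. The cause and the affected traits are unknown, so inspecting curves cannot clear a schedule. Even hourly imaging has not been shown to be harmless.

**Pilot.** Divide matched plants of both parents into two groups with identical cold and light. One receives the full schedule, while the other skips the daytime pulses and dark periods. Run them together, since ΦPSII and Fv/Fm shift between runs even within one chamber.

**Acquisition.**

1. Raise the light to 500 and then 800 µmol photons m⁻² s⁻¹. Acclimate for 24 hours at 21 °C, record one warm baseline day, and then cool.
2. Before each dawn, record Fo and Fm in both groups. Calculate Fv/Fm = (Fm − Fo)/Fm.
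3. In the fully measured group, record F′ and Fm′ hourly in the light. Calculate ΦPSII = (Fm′ − F′)/Fm′ and NPQ = Fm/Fm′ − 1.
4. Follow each daytime reading with two minutes of darkness and another pulse for Fm″. This reportedly permits most fast relaxation, whereas longer darkness is reported to provoke its own stress responses.
5. Calculate fast NPQ = Fm/Fm′ − Fm/Fm″ and slow NPQ = Fm/Fm″ − 1.
6. Take a final ΦPSII reading in both groups, and compare this, predawn Fv/Fm and growth.

**Decision.** If the fully measured plants do worse, we will try a longer interval and repeat the pilot. Quarter-hour imaging would need to pass its own comparison. Only values collected on a schedule that showed no penalty will enter the mapping.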